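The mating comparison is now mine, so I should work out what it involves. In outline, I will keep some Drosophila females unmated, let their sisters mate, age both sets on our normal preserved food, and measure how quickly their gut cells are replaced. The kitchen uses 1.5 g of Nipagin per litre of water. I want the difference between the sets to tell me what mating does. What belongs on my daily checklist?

My controls will spend days in vials containing only virgins. At one facility, such Drosophila vials repeatedly grow a mucous film despite preservatives. It probably speeds gut renewal, so identical food need not give me a fair baseline.

I'll check both sets daily and keep the recipe if they stay clean. If film shows, I'll test 3 g of Nipagin per litre of water against normal food in both sets, matching solvent and scoring film, renewal, survival and egg laying. If only virgins get film, I'll redo the comparison on clean food.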